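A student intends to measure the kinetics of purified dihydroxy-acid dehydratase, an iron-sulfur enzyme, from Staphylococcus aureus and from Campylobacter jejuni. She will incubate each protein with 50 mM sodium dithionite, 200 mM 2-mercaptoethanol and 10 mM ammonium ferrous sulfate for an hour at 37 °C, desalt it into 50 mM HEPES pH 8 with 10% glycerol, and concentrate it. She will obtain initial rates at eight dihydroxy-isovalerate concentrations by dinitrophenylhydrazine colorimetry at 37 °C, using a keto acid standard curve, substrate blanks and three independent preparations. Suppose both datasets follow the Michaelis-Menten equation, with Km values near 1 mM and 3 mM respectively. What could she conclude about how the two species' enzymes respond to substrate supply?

If her comparison proved wrong despite good curves and blanks, I would look first at the iron-sulfur cluster. Reactivation may be incomplete, and air exposure during desalting and concentration could damage one enzyme more than the other. Three preparations could reproduce that loss faithfully, and keto acid standards would never reveal it. However, molecules without a functional cluster are essentially silent. They lower Vmax per milligram while the survivors retain their Km. Even if one preparation were 80% inactive, its half-saturation point would stay put, because millimolar substrate vastly exceeds the enzyme concentration.

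Decay during the assay could matter more, since substrate can protect the cluster and make low-substrate rates disproportionately small. To create a threefold Km difference, though, one enzyme would have to lose much of its activity within the measurement window, in a substrate-dependent way. That would show as curved time courses and would tend to distort the hyperbola, so it is unlikely if her initial rates come from linear product formation.

Carryover from activation is the other candidate, since dithionite-derived sulfite and thiol could interfere with keto acid detection in samples but not in clean standards. Desalting and dilution into the assay should reduce these by roughly a thousandfold together, and a proportional loss of colour would again change Vmax without moving Km.

She can therefore conclude that, under her assay conditions, the S. aureus enzyme reaches half its maximum rate at about one third of the substrate concentration needed by the C. jejuni enzyme. At 1 mM they run at about 50% and 25% of their respective maxima, and they reach 90% at about 9 and 27 mM. The S. aureus enzyme saturates sooner, while the C. jejuni enzyme remains responsive to supply over a wider range. Ranking their catalytic efficiencies would additionally require the active enzyme fractions, and predicting flux in the bacteria would require intracellular substrate and enzyme levels.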